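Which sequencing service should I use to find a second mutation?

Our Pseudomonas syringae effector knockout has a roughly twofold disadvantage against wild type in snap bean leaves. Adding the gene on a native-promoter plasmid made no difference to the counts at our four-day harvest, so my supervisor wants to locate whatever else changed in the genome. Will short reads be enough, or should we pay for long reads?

Most people would sequence next, but your counts don't yet imply a second mutation. Plasmid rescue can take until the late population plateau to show.

First compete the knockout and complemented strain separately against wild type, 1:1 at 5 × 10⁴ CFU/ml. Harvest on days 4, 7 and 14, fixing 14 as primary. Divide output test/wild-type ratios by input ratios and compare their logs. If the complemented strain significantly beats a knockout that still lags, sequencing may be unnecessary. The timing is only lightly documented, so keep all three harvests.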